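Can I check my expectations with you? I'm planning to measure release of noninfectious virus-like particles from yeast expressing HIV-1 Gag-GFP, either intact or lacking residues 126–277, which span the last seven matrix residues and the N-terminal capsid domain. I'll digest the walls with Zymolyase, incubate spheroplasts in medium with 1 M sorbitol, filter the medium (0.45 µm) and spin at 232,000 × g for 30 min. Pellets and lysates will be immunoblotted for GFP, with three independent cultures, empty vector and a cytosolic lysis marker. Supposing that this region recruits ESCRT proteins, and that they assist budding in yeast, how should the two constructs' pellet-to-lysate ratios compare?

I'll follow Gag from synthesis to the blot. Both proteins retain the myristoylation site and basic patch for membrane binding, the C-terminal capsid domain, SP1 and nucleocapsid for assembly, and GFP for detection. The N-terminal capsid domain is largely dispensable for making particles, so I expect the deletion to reach the membrane and assemble. With no viral protease present, the tag should mostly stay attached.

At budding, I wonder whether p6, which both constructs retain, could recruit enough ESCRT to hide the loss. It would have to make the deleted region almost entirely redundant. Its motifs are adapted to mammalian partners, however, and you are supposing that the deleted region contributes to recruitment in yeast. I therefore expect p6 and ESCRT-independent budding to leave some residual release without erasing the difference.

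Next, the particles must survive collection. Removing the wall lets them escape, and sorbitol protects the spheroplasts, while your lysis marker checks for spilled Gag. Sorbitol slows sedimentation, but particles of roughly 100–150 nm and several hundred Svedbergs should still pellet within 30 minutes at 232,000 × g in a small rotor. The filter deserves more thought, since capsid deletions can alter particle size and shape. To mimic a substantial release defect, much of the mutant material would need to approach 450 nm, about three times the normal diameter, or form clumps. Some loss is plausible, but I doubt it would dominate, and blotting the filter extract would check it.

Under your supposition, I expect the deletion to give a lower pellet-to-lysate ratio than intact Gag-GFP, probably with detectable residual release, provided expression and lysis are comparable. That result alone wouldn't establish the mechanism, since altered assembly could also lower release. To attribute it to ESCRT, compare both constructs in a vps4 deletion strain, where intact Gag release should fall and the gap should narrow.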